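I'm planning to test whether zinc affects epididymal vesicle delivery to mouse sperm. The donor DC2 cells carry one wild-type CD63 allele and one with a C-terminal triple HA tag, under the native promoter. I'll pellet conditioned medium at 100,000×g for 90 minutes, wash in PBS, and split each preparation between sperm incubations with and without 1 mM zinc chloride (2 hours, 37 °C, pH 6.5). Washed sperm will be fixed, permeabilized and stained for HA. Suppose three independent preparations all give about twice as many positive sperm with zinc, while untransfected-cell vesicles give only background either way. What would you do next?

My first thought is whether the tag makes these vesicles unrepresentative. The C-terminus of CD63 faces the vesicle lumen, so HA should contribute little to surface charge. It could disturb the nearby sorting motif, but expression is at native levels and a wild-type allele remains. More importantly, each preparation is split, so any change in vesicle number, size or composition is shared by both arms. The tag would have to create a zinc response of its own to explain the doubling, which seems unlikely.

Next I wonder whether zinc simply makes sperm stain more readily. The untransfected-cell vesicles give background with and without zinc, so I can set that aside.

I would also consider clumping, because 1 mM zinc can precipitate with phosphate and carry vesicles onto sperm. That depends on how much PBS reaches the incubation. The mildly acidic pH and sperm washes help, and deposits sufficient to double the count would probably show as irregular clumps. I would keep the incubation buffer phosphate-free and inspect a sperm-free mixture, without presuming that the result is an artefact.

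I would take the result as good evidence that zinc increases the association of vesicle-derived CD63 with sperm, and go on to ask what kind of delivery this is. I would image where the signal sits, with a viability stain, looking for a consistent regional pattern on live sperm. Then I would run a zinc dose series with a chelator control, and use a lipid-mixing or cargo-transfer assay to distinguish docking from fusion, since permeabilized HA staining detects both.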